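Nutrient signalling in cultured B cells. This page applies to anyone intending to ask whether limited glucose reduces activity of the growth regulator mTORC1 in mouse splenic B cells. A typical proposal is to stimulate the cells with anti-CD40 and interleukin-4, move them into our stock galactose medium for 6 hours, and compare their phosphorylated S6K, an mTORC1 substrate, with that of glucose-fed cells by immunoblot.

Galactose and glucose shortage give different blots in lipopolysaccharide-activated dendritic cells grown from mouse marrow with GM-CSF. There, only shortage activates the energy sensor AMPK and turns off mTORC1. Whether this carries over to B cells is unsettled, but if it does, galactose would conceal the response you want.

1. Prepare 10 mM glucose, 10 mM galactose and sugar-free media. The sugar-free culture tests whether galactose represents shortage.
2. Use glucose-free RPMI with 10% dialysed serum, and wash the cells, because stray glucose can mask deprivation.
3. Include glucose medium with 20 nM rapamycin to show the signal from inhibited mTORC1.
4. Harvest at your intended 6 hours and check viability, since dying cells can lose signal too.
5. Blot phosphorylated S6K and phosphorylated acetyl-CoA carboxylase, so that you see mTORC1 and AMPK together.
6. If neither treatment reduces S6K phosphorylation, test for residual glucose before calling mTORC1 insensitive.
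7. If both reduce it similarly, use galactose for that readout. If they disagree, run the project with glucose stepped down from 10 mM and no substitute sugar.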